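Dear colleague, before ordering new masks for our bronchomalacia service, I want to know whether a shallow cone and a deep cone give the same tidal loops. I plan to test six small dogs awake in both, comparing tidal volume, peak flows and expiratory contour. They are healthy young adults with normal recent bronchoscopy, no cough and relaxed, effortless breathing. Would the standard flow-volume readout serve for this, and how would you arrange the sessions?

A flow-volume loop gives space to each part of a breath according to the air it moves, so a long spell of weak flow takes up very little of the picture. That matters in small dogs with severe bronchomalacia and expiratory effort, whose fast initial exhalation gives way to a lengthy tail without any scoop or flattening. Those patients need measurements against time.

Your six have normal airways and breathe without effort. They have neither collapsing bronchi to limit flow nor a forceful push to empty the lungs early, and healthy dogs spend very little of expiration in such a tail. The standard readout suits your question.

Use the same calibrated, size-matched pneumotachograph throughout. Have three dogs start with the shallow cone and three with the deep one. Allow several minutes of settling in a quiet room, with a snug fit and a neutral head, and collect 5–10 repeatable, artifact-free breaths per mask. Then overlay each dog's loops, compare its paired volumes and peak flows, and order the better-fitting cone if they agree.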